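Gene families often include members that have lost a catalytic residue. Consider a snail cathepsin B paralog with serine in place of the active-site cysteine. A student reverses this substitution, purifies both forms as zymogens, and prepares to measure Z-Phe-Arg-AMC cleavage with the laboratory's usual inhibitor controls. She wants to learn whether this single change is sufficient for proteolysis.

Dismissing cleavage because it survives E-64 could make a revived enzyme look dead. A repaired paralog can resist inhibitors, escape probe labeling and quickly digest itself. She should therefore activate both forms briefly, choosing the time from an early time course, and assay immediately. Rescue means reproducible cleavage that increases with processing and concentration, while a mock activation and the parent, shown by gel to be processed and intact, remain at background. How often resistance occurs is unknown, so she should titrate E-64 without making sensitivity a condition of success.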